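A hasty reader of a one-week marrow culture would call granulocyte-monocyte progenitors poor producers of dendritic cells, a type of immune cell. In fact their output peaks after the second week, probably because several developmental stages intervene. The harvest date suits a faster progenitor, and any slow process judged by a fast one's clock risks being overlooked.

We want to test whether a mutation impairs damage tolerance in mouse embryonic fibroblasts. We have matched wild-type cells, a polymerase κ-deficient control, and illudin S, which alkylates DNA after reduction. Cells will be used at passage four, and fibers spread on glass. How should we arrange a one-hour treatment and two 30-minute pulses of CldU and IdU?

Notice that something must be converted before there is anything to measure. Where conversion is slow, prompt sampling underestimates the outcome. Match the parts:

- The fast progenitor corresponds to ultraviolet light, which damages DNA at once.
- The slow progenitor corresponds to illudin S.
- The harvest corresponds to the IdU pulse.
- The missed cells corresponds to fork slowing, so a defective mutant could pass as normal.

In human fibroblasts, illudin S's effect increases for hours after washout, probably as lesions accumulate, and a three-hour wait exposes the defect. Suspect a lag in mouse cells too, but measure it, because activation capacity varies.

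Give 25 µM CldU before treatment, starting with 50 ng/ml of drug. After washout, pilot drug-free gaps of zero, one and three hours before 250 µM IdU, each with vehicle controls. Compare median lengths, since accommodating the lag outranks keeping tracks connected. Choose the shortest gap that clearly separates the deficient control from wild type.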